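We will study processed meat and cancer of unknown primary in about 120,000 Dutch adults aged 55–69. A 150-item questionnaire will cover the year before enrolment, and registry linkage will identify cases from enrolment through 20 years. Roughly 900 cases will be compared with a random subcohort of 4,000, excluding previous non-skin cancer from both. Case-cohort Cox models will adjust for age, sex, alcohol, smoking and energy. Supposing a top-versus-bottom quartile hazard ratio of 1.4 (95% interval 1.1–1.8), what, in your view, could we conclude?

Let's draw the timeline first. We measure diet, wait for cancers, and compare the cases with a random sample of the cohort they came from. Recall is therefore not coloured by diagnosis, and with case-cohort weighting and robust errors, 4,000 people represent the full cohort well.

At the left end, we count cases from enrolment, so some people may have had hidden cancer while reporting their diet. Could that create the association? Illness would have to push them towards more processed meat, and they would have to form a substantial share of cases. This cancer usually declares itself quickly, and incidence rises with age, so the first two years should contribute roughly a tenth of cases or fewer. Poor appetite would, if anything, tend to work the other way. We can drop those years as a check, but should expect little movement.

Next we add smoking, which is strongly related to this cancer and tends to accompany processed-meat intake. Suppose a leftover factor tripled risk. To produce 1.4 alone, it would need a prevalence of about 38% in the top quartile against 13% in the bottom, after adjustment. That is a large imbalance if we model smoking status, amount and duration. Some inflation from smoking or social circumstances is plausible, but explaining everything is harder.

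Finally, one questionnaire imperfectly represents twenty years of eating. That error should be largely unrelated to later diagnosis, so it would more likely weaken the contrast than create it.

We could conclude that, in this population, the highest processed-meat consumers have about a 40% higher adjusted rate of cancer of unknown primary than the lowest, with roughly 10% to 80% compatible with the data. That is a credible prospective association, although it does not establish causation. Absolute risk remains small, as only about 0.75% of the cohort became cases over twenty years.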